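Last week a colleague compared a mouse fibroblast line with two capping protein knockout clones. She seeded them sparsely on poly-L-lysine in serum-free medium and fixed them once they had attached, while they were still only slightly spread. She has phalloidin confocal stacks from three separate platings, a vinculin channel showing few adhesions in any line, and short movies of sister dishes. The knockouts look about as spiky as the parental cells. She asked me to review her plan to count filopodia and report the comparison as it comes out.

Her plan is sound. An apparent lack of extra filopodia deserves suspicion when fibroblasts sit on a strongly adhesive coating such as fibronectin. There, cells without capping protein can build dense stress fibers and enlarged focal adhesions while showing none of the extra filopodia they make elsewhere. Her cells, however, were on poly-L-lysine without serum, and they had barely spread or formed adhesions. The strong adhesion that causes the problem is absent, so she has no need to repeat the work on more coatings.

She should proceed with the ordinary analysis.

1. Code the files so that the person scoring them cannot see the genotype.
2. Check the phalloidin channel for saturation. Knockouts can hold several times more filamentous actin, and an overexposed edge can hide the bases of thin protrusions.
3. Project each complete stack so that filopodia raised above the coverslip are included.
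4. Select isolated cells by the same rule in every line. Count filopodia per cell and measure each from the cell edge to its tip.
5. Use the movies to check that such protrusions grow outward. Strands left behind by a withdrawing edge are retraction fibers.
6. Average the measurements for each line within each plating. Subtract the parental mean from each clone's mean, and report the average difference with a confidence interval, treating platings as the replicates.
7. Show the two clones separately, since disagreement could reflect a peculiarity of one clone.

If both differences are near zero, she can write that she detected no increase in filopodia in this line on poly-L-lysine under serum-free conditions. The intervals will tell readers how large an increase remains compatible with her data. The images she already has are enough for that report.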